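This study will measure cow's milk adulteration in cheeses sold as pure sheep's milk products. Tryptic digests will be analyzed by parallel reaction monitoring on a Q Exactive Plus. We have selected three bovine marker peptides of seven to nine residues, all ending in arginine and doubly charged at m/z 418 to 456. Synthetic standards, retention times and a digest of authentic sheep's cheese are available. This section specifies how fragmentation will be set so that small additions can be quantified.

The customary search around normalized collision energy (NCE) 27 would be centered too high for these markers. Its direct equivalent, CE ≈ 27 × (m/z ÷ 500) × 0.9, is 20-22, whereas short, doubly charged, arginine-terminated peptides usually respond best at 10-12 on this instrument. They probably cleave so readily that further energy destroys useful fragments.

We will therefore inject the standards first at direct CE 10, the instrument minimum, and add 2 per injection until signal clearly drops. Areas of about ten leading fragments per peptide will be plotted separately and as a sum. A curve that only declines will be accepted, and its maximum will be reported as lying at the instrument limit, because the true optimum may be lower.

Standards spiked into the sheep's cheese digest will reveal interference. Each marker's final energy will come from the curve of a clean quantifier, provided the qualifiers still support ion ratios. Because the expected range rests on limited evidence, we will verify every setting against NCE 27 in triplicate.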